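**Lab handbook: approving ratio-based comparisons**

Vesicles tethered to a vibrating quartz crystal lower its frequency and drain its energy. Dividing energy loss by frequency shift ought to remove the amount bound, but the two grow at different rates, because particles interact through the liquid. A sample that merely binds more seems to dissipate less.

Likewise, dividing a mouse's sugar-water intake by all that it drinks ought to isolate its taste for sweetness. A first injection can send it to the plain water, probably because of stress, and the swollen total makes it look less interested in sugar.

In each case a side influence acts unevenly above and below the dividing line, so it remains in the answer.

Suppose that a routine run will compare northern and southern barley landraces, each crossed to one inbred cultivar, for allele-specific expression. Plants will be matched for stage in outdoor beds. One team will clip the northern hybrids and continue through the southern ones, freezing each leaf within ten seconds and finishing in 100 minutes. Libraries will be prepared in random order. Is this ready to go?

Collection time is the side influence here, as binding and injection were above, and the two alleles' counts form the fraction. Where they respond unevenly, southern ratios will be displaced up or down and mistaken for cis-regulatory divergence. Rapid freezing simply preserves the displacement.

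The plan needs revising. Allelic ratios do not automatically remove collection effects: in maize, about 90 minutes in the field can alter more of them than population does, probably through allele-specific responses to conditions. Barley may behave similarly, so build in the test.

1. Plant northern and southern hybrids in adjacent pairs within randomised blocks.
2. Collect pair by pair, recording order, time and position.
3. Fit log2 ratios to population, block and a cubic in order, simplified if samples are few.
4. Report the numbers of genes responding to order and to population.
5. Plot population against order. If the groups don't overlap, declare them confounded and resample.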